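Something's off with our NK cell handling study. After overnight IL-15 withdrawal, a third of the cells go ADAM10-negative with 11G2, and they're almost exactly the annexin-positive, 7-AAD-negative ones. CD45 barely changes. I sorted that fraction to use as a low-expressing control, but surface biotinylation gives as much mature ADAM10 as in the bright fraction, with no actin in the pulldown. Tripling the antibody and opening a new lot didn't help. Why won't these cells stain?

My best bet is that the 11G2 epitope becomes hidden as these cells enter early apoptosis. Your clean biotinylation says mature ADAM10 is still on the surface, and stable CD45 argues against a general staining failure. 11G2 can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine (PS) draws the disintegrin domain, where it binds, too close to the membrane. More antibody or a new lot can't fix that. The mechanism is unproven, so check for masking in your NK cells.

I'd work through it in this order:

1. Repeat the withdrawal and compare 11G2 with an ectodomain polyclonal and another clone, such as SHM14, in separate tubes with annexin V and 7-AAD. Stain for 30 minutes on ice, keeping 2.5 mM calcium in the annexin buffer. Retained staining with either would support masking and give you a replacement. A second monoclonal failing tells you little, since the epitopes may overlap.

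2. If everything fails, check the less likely possibility that the sorted cells changed before biotinylation. Restain an aliquot at the moment you add biotin. If they are still 11G2-negative, your pulldown stands, and you can fall back on it for quantification.

3. To test the link to apoptosis, include 10 to 20 µM Q-VD-OPh throughout withdrawal. The annexin-positive and 11G2-negative populations should shrink together, though this won't separate PS exposure from other caspase effects.

Don't use that fraction as a low-expressing control. An ADAM10 knockout line is a proper negative, and an FMO will help set the gate.

For the handling study, measure ADAM10 within annexin-negative, 7-AAD-negative cells and report the annexin-positive percentage separately, since 11G2 alone can't compare abundance between the two. Revisit any earlier runs gated on 7-AAD alone, because harsher handling could have looked like ADAM10 downregulation.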